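"Poor expression" is the hasty verdict on an empty harvest from Pichia yeast grown in diluted salts. The protein may have been made and then digested. Dilution shrinks the ammonium reserve, possibly starving the cells into releasing proteases, and ammonium chloride added beforehand protects the product.

Nematode larvae can be similarly misjudged. They mature on a full ration of heat-killed bacteria, yet may arrest on half, probably because heating destroys needed nutrients. Both recipes appear to provide enough, while one requirement may sit close to its limit.

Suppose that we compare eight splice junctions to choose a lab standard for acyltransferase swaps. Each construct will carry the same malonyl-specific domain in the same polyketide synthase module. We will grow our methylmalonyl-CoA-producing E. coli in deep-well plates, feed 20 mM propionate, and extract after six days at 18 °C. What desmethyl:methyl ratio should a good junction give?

This screen also draws on a reserve that the recipe never tops up. Malonyl-CoA is our ammonium or larval nutrient: sufficient for early growth, but depleted in stationary phase. Since fed propionate supplies a rival extender, even a good junction may give a ratio far below one, and all eight could be written off as misfolded.

The supplement here needs its own uptake and activation machinery. With that installed, the ratio can rise more than a hundredfold, so score junctions as follows.

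1. Integrate the malonate importer gene matC and the malonyl-CoA ligase gene matB under lacUV5.
2. Induce with 0.1 mM IPTG, adding 20 mM neutralized sodium malonate and the usual propionate.
3. Test the original and modified hosts with and without malonate, recording both product titres.
4. Check that any desmethyl gain requires both genes and feed, and choose the junction from the supplemented wells.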